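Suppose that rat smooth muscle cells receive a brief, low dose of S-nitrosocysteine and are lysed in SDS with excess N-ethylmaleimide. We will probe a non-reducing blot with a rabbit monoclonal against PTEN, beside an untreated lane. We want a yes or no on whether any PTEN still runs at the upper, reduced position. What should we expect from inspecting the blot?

Oxidation during extraction is the obvious worry, but the N-ethylmaleimide caps free thiols at lysis.

The plan also relies on one probe for a protein with several forms, and selective probes make unrecognised forms look absent. Antithrombin, for example, binds only some 3-O-sulfated sugar chains, so its binding can disappear while most of that modification persists. Likewise, S-nitrosocysteine can leave oxidized PTEN poorly visible to a monoclonal, probably through epitope masking, which lowers the calculated oxidized fraction.

That may well happen here. To mislead, however, it needs a conclusion that depends on seeing the oxidized protein, and ours concerns only the upper band. Protein that escapes detection can neither create that band nor erase the signal from molecules that remain reduced.

Expect that any surviving band may be fainter, perhaps with little beneath it. Run the blot as planned, and answer yes if a band aligns with reduced PTEN in the untreated lane.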